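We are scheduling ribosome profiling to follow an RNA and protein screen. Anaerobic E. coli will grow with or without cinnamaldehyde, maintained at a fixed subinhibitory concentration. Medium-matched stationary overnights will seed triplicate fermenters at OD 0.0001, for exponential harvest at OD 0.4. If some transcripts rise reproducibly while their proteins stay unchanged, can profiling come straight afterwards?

Your cells pass from an exhausted culture into a test, and states acquired during exhaustion can persist. Yeast that reaches ethanol by running out of glucose, for example, expresses ADH2 weakly compared with yeast raised on ethanol, possibly because protein synthesis is limited.

The equivalent concern here is that untreated overnights can make more aldehyde detoxification protein than treated ones, probably concealing later induction despite matched media or absent stationary-phase markers. But that requires old protein to form an appreciable share of the harvest, as it does after one or two doublings.

Your cultures expand four-thousandfold, or about twelve doublings. Even a twentyfold starting level would leave an excess below 1%, which cannot hide a substantial induction. Post-transcriptional regulation is then the better explanation for a well-measured gap. Book the profiling next, using the same growth conditions and harvest density.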